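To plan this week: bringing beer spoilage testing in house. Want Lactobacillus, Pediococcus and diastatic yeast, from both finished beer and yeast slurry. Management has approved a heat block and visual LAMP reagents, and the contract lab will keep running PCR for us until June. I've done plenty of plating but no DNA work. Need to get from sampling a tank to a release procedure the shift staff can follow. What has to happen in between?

I need to settle sample preparation, prove each assay, compare with the contract PCR, and then write the release rules and train staff. This week I'll book split samples and order primers, control strains, filter tips, a microcentrifuge and filtration supplies. I need published or commercial sets covering brewery lactobacilli, Pediococcus and STA1 for diastatic yeast, and must check whether our house strains carry STA1. Setup and amplification get separate benches, and finished tubes stay shut.

Sample preparation is the main job, because low counts need enrichment. For beer, I'll sample aseptically and filter 100 to 250 mL per membrane, enriching one anaerobically in MRS or NBB and another in yeast broth, at 25 to 28 °C. Three days is a starting point, though Pediococcus may need seven. For slurry, I'll enrich 1 mL portions, suppressing house yeast with cycloheximide for bacteria and copper medium for diastatic strains.

I'll then pellet 1 mL, wash it, heat in 100 µL water at 95 °C for 10 minutes, and use 2 µL per 25 µL reaction, typically at 65 °C for 30 to 45 minutes. Washing matters because acidic samples can turn pH dyes without amplification. Each run needs a positive control and process blank, plus a spiked tube per sample to reveal inhibition.

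After two weeks practising on pure cultures, I'll spike beer and slurry with roughly 10, 100 and 1,000 cells per sample to set enrichment times. I'll do this for each target and send the same extracts for PCR, since a primer set that works on pure cultures may amplify too weakly in real samples to turn a pH dye. If one lags, I'll try longer LAMP incubation and recheck the blanks. Then come at least eight weeks alongside PCR and plating, including blind spikes, with acceptable miss rates agreed beforehand. Any target that falls short will still need its negatives confirmed by PCR. If slurry stays troublesome, I'll use an extraction kit or keep outsourcing it.

By May, staff should be passing blind panels using a one-page procedure with colour photographs. Negative on validated assays with valid controls means release, ambiguous colour or failed controls means hold and repeat, and positive means hold and confirm by culture, since LAMP also detects dead cells. Tank sampling must be scheduled so that enrichment finishes before packaging.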